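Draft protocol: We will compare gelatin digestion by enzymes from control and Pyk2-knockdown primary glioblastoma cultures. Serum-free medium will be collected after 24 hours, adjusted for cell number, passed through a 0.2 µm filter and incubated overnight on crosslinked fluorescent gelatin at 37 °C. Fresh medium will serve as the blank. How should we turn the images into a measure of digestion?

Comments: Most readers would worry about protease inhibitors in serum, but your medium contains none.

The plan also resembles cases where an attached layer is removed and presumed destroyed, as when enzyme leaches from mineral particles and seems to have been inactivated. For that to bias a comparison, something must dislodge the layer more in one group. Pyk2-knockdown glioblastoma cells can do so, tearing gelatin, probably by pulling harder, and leaving holes that mimic digestion.

However, your filter removes the cells. Nothing on these coverslips can grip and pull the film, so fluorescence loss relative to the blank can be read as digestion in the ordinary way.

1. Image all coverslips with identical settings.
2. Subtract camera background and measure mean gelatin fluorescence.
3. Express each sample's loss as a percentage of the blank.
4. Compare groups across independent medium collections.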